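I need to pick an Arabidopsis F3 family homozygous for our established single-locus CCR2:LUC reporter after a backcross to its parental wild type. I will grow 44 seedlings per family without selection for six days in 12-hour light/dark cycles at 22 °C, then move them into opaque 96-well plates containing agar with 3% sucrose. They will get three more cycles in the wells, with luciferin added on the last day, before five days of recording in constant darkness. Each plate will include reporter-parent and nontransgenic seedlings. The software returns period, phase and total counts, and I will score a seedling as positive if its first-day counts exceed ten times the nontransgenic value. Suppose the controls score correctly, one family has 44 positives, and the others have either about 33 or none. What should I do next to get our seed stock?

Your families fall into the three classes that a single locus predicts. An F2 parent without the reporter gives no positives, a hemizygous parent gives about three quarters, or 33 of 44, and a homozygous parent gives all 44. The chance of a segregating family producing 44 positives in a row is 0.75 raised to the 44th power, about three in a million, so luck is not a serious explanation.

For that family to be segregating after all, about eleven seedlings without the reporter would have had to disappear or be scored as glowing. You grew them without selection, so nothing was removing noncarriers before the assay. Light from bright neighbours could raise the counts in a negative well, but the plates are opaque, the cutoff is ten times background, and the nontransgenic seedlings scored correctly. The families with about 33 positives are especially reassuring, because their negative seedlings were recognized at the expected rate while sitting among luminous siblings.

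Sucrose and constant darkness can alter circadian behaviour, and moving seedlings into wells can disturb them. Those effects would deserve attention if you were choosing a family by period or phase. You are using total counts over a whole day, however, which covers the daily peak wherever it falls, and none of those conditions can make a plant without luciferase produce a strong luciferase signal. Silencing or poor luciferin uptake would turn carriers into apparent negatives. That might make you overlook a good family, but it could not give you a false perfect score. With an established single-locus line and the expected ratios in the other families, a second insertion is also remote.

I would accept this family as homozygous with high confidence, and another generation of testing would cost you months for almost no information. Sow its remaining F3 seed, since those plants will be healthier than seedlings kept five days in darkness. Let several self-pollinate, sleeved to keep stray seed out, and harvest their F4 seed as your stock.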